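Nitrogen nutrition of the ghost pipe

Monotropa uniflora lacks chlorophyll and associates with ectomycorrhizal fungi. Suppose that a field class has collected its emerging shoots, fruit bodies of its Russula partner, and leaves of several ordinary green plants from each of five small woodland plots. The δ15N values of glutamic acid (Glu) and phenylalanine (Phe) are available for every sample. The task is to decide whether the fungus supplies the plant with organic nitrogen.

For each amino acid, calculate ε = δ15N(ghost pipe) − mean δ15N(plot autotrophs), and also the plant-minus-fungus offset. Uptake is supported when both ε values clearly exceed reference variation and Phe has the greater fungal offset.

Trophic position, which depends on Glu − Phe, misleads here. The fungus raises Glu, and the plant then raises Phe by roughly 10–20‰ while hardly altering Glu. Subtraction cancels these gains and returns an autotroph's value. Because the size of the Phe rise rests on few measurements, verify it against the collected fruit bodies.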